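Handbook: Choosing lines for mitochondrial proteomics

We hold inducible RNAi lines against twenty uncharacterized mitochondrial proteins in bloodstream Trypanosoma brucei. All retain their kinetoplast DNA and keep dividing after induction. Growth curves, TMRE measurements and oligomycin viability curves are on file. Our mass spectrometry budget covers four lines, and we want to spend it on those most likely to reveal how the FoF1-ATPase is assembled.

A shortlist drawn from these files could discard real assembly factors. Surplus enzyme keeps growth and TMRE normal, and even severe depletion may only halve the oligomycin EC50.

1. Rescreen with carboxyatractyloside. Blocking the carrier that imports ATP can sensitize depleted cells by an order of magnitude or more, leaving room to detect weaker defects.
2. Pilot both drugs on parental cells and a known subunit knockdown, induced and uninduced, because the evidence is limited and assembly factors may behave differently. Check solubility, as millimolar carboxyatractyloside may be needed.
3. Induce for about four days, adjusting by immunoblot, so that existing complexes are depleted.
4. Run both induction states on one resazurin plate, with separate drug-free controls and ten threefold-spaced doses, so that widely separated curves both fit.
5. Calculate EC50(uninduced)/EC50(induced), and call hits against parental log-ratio variation, which represents the noise.
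6. Choose among hits using blue native immunoblots, carrier blots and safranin O polarization in permeabilized cells. Carrier or ATP supply defects can also score, and shift size does not measure complex loss.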